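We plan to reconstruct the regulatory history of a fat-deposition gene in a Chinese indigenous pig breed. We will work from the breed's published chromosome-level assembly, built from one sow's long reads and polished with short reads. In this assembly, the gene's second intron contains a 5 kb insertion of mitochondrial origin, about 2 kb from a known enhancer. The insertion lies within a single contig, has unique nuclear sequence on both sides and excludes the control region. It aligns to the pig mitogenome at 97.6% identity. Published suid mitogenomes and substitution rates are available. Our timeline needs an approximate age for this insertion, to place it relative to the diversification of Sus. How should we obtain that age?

A 2.4% difference across 5 kb is about 120 sites. Mitochondrial sequence changes at very roughly 1% per million years along a lineage, and nuclear sequence several times more slowly. Taken at face value, that suggests about two million years, with most changes on the mitochondrial branch. Counting noise is only around 10%.

The single contig and unique flanks make a misjoin unlikely, since long reads can span 5 kb. Excluding the control region removes the worst saturation. Selection on an enhancer 2 kb away should barely affect the accumulation of neutral substitutions.

The bases themselves are less secure, because they were polished with short reads. A cell has two copies of this locus at most, but hundreds or thousands of mitochondrial genomes. Reads of 150 bases would differ from the insertion at only a handful of sites and map readily. Unless a mitogenome in the polishing reference drew them away, they could outnumber genuine reads a hundredfold. Pairs anchored in the flanks distinguish only the outer few hundred bases.

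Polishing could therefore have replaced ancient bases with modern mitochondrial ones. The surviving differences argue against complete replacement, but not against partial replacement. If the true divergence were 5%, the age would be halved, enough to move it across splits within Sus. By comparison, a long-read consensus with 0.1% substitution error would add just five differences. Overwriting is only a risk, but potentially much the largest error.

I would rebuild the insertion from the sow's raw long reads, using only those anchored in unique nuclear flanks, without short-read polishing. I would then place that consensus, ignoring indels, in a dated suid mitogenome tree, giving its branch a separate nuclear rate. Its attachment point, reported with an interval, gives the approximate age, though an extinct donor lineage would make the insertion younger. I am confident this is the safer basis, but unsure how far the date will move.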